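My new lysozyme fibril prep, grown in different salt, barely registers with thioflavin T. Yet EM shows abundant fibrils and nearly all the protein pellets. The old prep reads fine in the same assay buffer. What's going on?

Most likely the new salt has given you a different fibril polymorph. Thioflavin T lights up when held rigidly in grooves along the fibril, so a different packing can bind less dye or leave it much dimmer. Your old prep shows that the dye and buffer are fine.

The next possibility is that the fibrils have bundled, hiding binding sites and settling out of the light path. Look for thick clumps on your grids, and see whether brief sonication restores the signal. Less likely is interference from the growth solution, particularly if it contains a quencher such as iodide or enough acid to shift the assay pH. Washing fixes that.

You can separate these in an afternoon. Pellet both preps, resuspend them in assay buffer and match their concentrations by A280, using aliquots dissolved in 6 M guanidine hydrochloride. Read each with and without sonication, at about 5 µM protein and 20 µM dye, exciting at 440 nm and collecting at 485 nm. Include a dye blank and some old fibrils spiked with the new supernatant at the usual carryover. Recovery after washing, with a drop in the spiked sample, means interference. Recovery after sonication means clumping. If neither helps, a polymorph is the best explanation, and a different width or twist by EM would support it.

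To confirm that they are amyloid, look for an FTIR band near 1620 to 1630 per centimetre, or use X-ray fibre diffraction for firmer proof. For routine measurements, try Congo red or pFTAA, or follow the loss of soluble protein after spinning. Don't use thioflavin brightness to compare fibril amounts between these preps.

If you simply need fibrils that read well, return to the old salt. If the new salt matters, try seeding with about 5% sonicated old fibrils, which may pass on their structure.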